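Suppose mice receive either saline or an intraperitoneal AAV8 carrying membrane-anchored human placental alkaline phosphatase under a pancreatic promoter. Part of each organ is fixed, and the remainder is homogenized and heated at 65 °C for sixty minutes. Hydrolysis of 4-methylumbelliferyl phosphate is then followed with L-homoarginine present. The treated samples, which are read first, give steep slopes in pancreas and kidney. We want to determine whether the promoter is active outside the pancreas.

Reporter and host phosphatases release the same fluorescent product, so their rates add. After calibration against placental phosphatase and normalization to protein, an organ's treated mean is T = R + B, where R is reporter and B is surviving host activity.

Reading T as R assumes that B is negligible. In mouse kidney, B can remain large despite heat and inhibitor. Buffer contains no tissue, and other organs have their own B, so neither can supply the correction.

Saline kidneys have R = 0, so their mean V estimates B. Assaying several alongside treated kidneys gives R ≈ T − V.

Independent variances add, so SE = √(s₁²/n₁ + s₂²/n₂), where s and n are each group's standard deviation and number of mice. The confidence interval is (T − V) ± t × SE, using Welch's critical t value. Variable background widens it and can conceal a small R.

We therefore claim renal expression only when an excess is corroborated by staining or reporter mRNA. If T and V are similarly high and kidney staining is negative while a positive control stains, we assign the signal to background and exclude kidney, stating why.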